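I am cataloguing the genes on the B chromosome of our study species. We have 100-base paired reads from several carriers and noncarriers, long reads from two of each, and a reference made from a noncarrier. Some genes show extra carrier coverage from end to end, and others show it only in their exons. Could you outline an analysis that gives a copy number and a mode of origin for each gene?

Most people would begin by calling the evenly covered genes duplicates and the exon-only genes retrocopies. The first call is reasonable, but the second is unsafe. When a complete copy keeps its exons conserved while its introns diverge, short intronic reads stop aligning. Sorting by coverage then yields too many retrocopies and too little duplicated sequence.

First, scale every sample by its genome-wide mean depth and compute the carrier-to-noncarrier ratio, R, for exons and introns separately. Estimate extra copies as 2R − 2 from the exons, assuming a single-copy diploid locus. Flag genes with poor noncarrier coverage, which exaggerates R.

Second, run the long reads through a genomic aligner and compare the groups. Long reads can carry divergent introns into the alignment. Carrier excess throughout a gene, with variants concentrated in the introns, identifies a complete duplicate, however sharp its short-read boundaries looked. It suggests age and purifying selection on the exons without establishing function.

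Third, give candidate long reads, including clipped and unmapped ones, to GMAP or another splice-aware aligner. Look for genomic reads in which one exon runs directly into the next. These support a retrocopy, which standard BLASR or NGM-LR settings may miss entirely. Make this an additional pass, since splice-aware alignment can fail to map most ordinary genomic reads.

Fourth, in individuals with only short reads, seek carrier-specific exon junctions and assemble the clipped ends and unmapped mates of exonic reads. Either structure causes clipping, so ask whether the sequence continues into an exon or a divergent intron. This is a reasoned check, less established than comparing read types.

Finally, accept a structure only if it explains all the alignments and recurs among carriers. List the rest as amplified exons compatible with either origin. Both misclassifications are documented only by examples in one fish group, so there is no error rate or divergence cutoff you can borrow.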